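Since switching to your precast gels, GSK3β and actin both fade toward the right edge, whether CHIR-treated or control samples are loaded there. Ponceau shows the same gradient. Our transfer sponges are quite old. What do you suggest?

Uneven transfer from those old sponges is the likeliest cause. The fade follows position and shows on Ponceau, which rules out the treatment and antibodies. Your new gels may also be thinner than the old ones, leaving the stack loose.

1. Replace the sponges first. The cassette should close with firm, even pressure, and an extra sheet of wet filter paper on each side can serve temporarily.
2. Check the assembly. Trim any thick foot or well ridges so the gel lies flat, wet the membrane fully (in methanol first for PVDF), roll out bubbles, and cover the whole stack with fresh buffer.
3. Check the apparatus and gel run. Look for a warped cassette, a damaged electrode wire, or a leaking inner chamber, since precast gels can need a different gasket orientation or adapter.

To confirm, load the same lysate across two gels, with ladder at both edges. Stain one directly with Coomassie and transfer the other with new sponges. If the gel and Ponceau are both even, you are done. An even gel with a fading membrane still means transfer, so try another cassette or tank. If the untransferred gel fades too, send us a photo and the lot number.

Rerun any blots you need to quantify, because normalising to actin will not reliably correct this gradient.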